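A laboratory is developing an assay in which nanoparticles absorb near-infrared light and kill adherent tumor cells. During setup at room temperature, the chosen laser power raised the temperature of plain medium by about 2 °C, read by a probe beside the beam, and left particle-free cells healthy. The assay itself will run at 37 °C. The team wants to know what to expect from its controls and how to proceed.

The laser was checked on cells that started about 15 °C colder than they will in the assay.

**1. Does a predicted temperature of 39 °C mean the controls will survive?**

No. A thermal dose based on that figure can falsely indicate safety. The illuminated cells may be hotter than the probe, and little margin remains before damage at 41–45 °C. Assume that the existing power will cause substantial loss.

**2. How much power are they likely to tolerate?**

Plan for a fifth to a third as much. The evidence is narrow and the mechanism unconfirmed, so measure the limit for each line and apparatus.

**3. How should the team find that limit?**

Expose particle-free cells at 37 °C to 0, 10, 20, 30, 40 and 50% of the former power, using the final plate, volume and duration. Beginning at a third could miss every safe setting. At 24 hours, express blank-corrected metabolic signal relative to equally warmed, unirradiated wells, count cells and stain for death. Work below the first decline, requiring 90% viability across three experiments.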